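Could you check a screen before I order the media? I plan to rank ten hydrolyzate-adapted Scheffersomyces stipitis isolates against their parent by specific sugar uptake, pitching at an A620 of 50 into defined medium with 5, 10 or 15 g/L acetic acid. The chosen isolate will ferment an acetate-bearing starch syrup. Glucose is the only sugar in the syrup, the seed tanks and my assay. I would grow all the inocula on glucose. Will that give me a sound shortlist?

Yes, glucose-grown inocula are right for this job.

Preculture sugar becomes a problem when adapted S. stipitis strains are ranked on xylose in dense cultures with acetic acid. There, glucose-grown and xylose-grown cells pick different winners, and using just one kind can overlook about half of the improved strains. Your cells, however, will see only glucose from seed tank to finished fermentation. A xylose preculture would double the work to describe a state they will never be in.

Grow the ten isolates and the parent on glucose under identical conditions, and harvest them at the age you will use in production. Pitch replicate flasks at equal density into each acid level, and sample while glucose remains. Calculate specific uptake as the fall in glucose concentration divided by mean biomass concentration and elapsed time. Average across the three acid levels, then divide by the parent's average.

Take the leaders from that single ranking into the starch syrup, and choose among them using volumetric ethanol productivity as well as specific rates.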